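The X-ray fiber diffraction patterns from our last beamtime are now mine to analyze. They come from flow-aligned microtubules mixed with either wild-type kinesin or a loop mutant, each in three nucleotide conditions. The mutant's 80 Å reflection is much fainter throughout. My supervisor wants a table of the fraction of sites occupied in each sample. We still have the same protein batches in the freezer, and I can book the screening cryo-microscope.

My first impulse is to convert intensities into occupancies, but this reflection depends on regular spacing just as an EM layer line does. Axial scatter of around 10 Å root-mean-square would roughly halve it without a single head coming off. I need a measurement that counts misplaced heads too.

I will freeze the same mixtures, together with bare and saturated wild-type references. After aligning and summing segments regardless of how coated they look, I will average along the axis and scale to the tubulin wall, keeping defocus and protofilament number matched. Integrating the whole outer band gives M, and my coverage column will be (M − M_bare)/(M_saturated − M_bare).

That estimate is provisional, very floppy heads may vanish from it, and a grid differs from a flow cell. I will therefore back it with co-sedimentation in the beamline buffers and nucleotides, spinning motor alone as a control.

The X-ray intensities get their own column. Wherever the reflection is faint but motor density is substantial, I will mark the mutant as bound and disordered.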